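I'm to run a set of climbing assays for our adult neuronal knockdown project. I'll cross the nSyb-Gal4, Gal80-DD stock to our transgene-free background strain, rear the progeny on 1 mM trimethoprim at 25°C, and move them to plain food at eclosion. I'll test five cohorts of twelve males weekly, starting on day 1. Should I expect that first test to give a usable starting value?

The scheme holds an activator in check throughout development, and things held in check are seldom wholly silent. If the remainder feeds into something harmful, the animals are altered before the experiment officially starts. Here I know that there will be a remainder, because trimethoprim-stabilized Gal80-DD represses nSyb-Gal4 only partly at 25°C. Flies with a hairpin against an essential gene can eclose impaired, which is the reason for rearing those at 18°C.

But that damage requires a hairpin for Gal4 to transcribe, and neither parent in my cross supplies one. There can be no premature knockdown.

So day 1 should give the ordinary young-adult value for this genotype under these conditions. I'll keep the cross at 25°C, change the food at eclosion, and run the assays as written.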